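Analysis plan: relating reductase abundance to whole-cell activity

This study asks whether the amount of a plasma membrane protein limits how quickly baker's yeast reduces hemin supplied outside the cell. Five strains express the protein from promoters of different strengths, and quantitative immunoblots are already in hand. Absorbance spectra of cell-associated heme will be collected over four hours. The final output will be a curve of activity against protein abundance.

These spectra arise from hemin that sticks to cells and must be washed off before reading. They therefore record both reduction during incubation and any caused by extraction. The 40% pyridine used for total heme makes the ferrous signal rise when applied to cells, probably through membrane damage. No established correction exists, so this bias must be prevented at the bench. Signals are fairly stable at 10–20%, even with NaOH.

All handling will be anaerobic, with fresh, deoxygenated solutions and no ferricyanide.

1. For each time point, incubate 5–10 OD600 units of washed cells in 500 µL phosphate-buffered saline (PBS) containing 5 µM hemin. Centrifuge and discard the liquid.
2. **Suspend the pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, then immediately centrifuge at full speed.** Do not use beads, sonication or longer soaking.
3. Transfer 500 µL of supernatant to a clean tube. Add 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH, for a final 20%.
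4. Seal 900 µL in a cuvette within the chamber, and record four 500–600 nm scans within 15 minutes.
5. Then add 10 µL of 0.5 M dithionite in 0.5 M NaOH and scan again.

After blank and baseline correction, percent reduced will be 100 × A557 before dithionite / A557 after. Its slope against incubation time will be plotted against protein abundance. Endpoints would overstate activity, since up to about a fifth may appear reduced at the start.

Rising repeat scans will be flagged for leakage and falling scans for oxygen entry. Hemin without cells must lack a ferrous peak, and activity must scale linearly with cell number. Support for the chosen pyridine level is limited, and steady scans cannot exclude rapid reduction during the wash. Conclusions will not extend to intracellular heme.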